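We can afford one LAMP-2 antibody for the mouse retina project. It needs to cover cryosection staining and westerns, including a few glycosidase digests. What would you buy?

I'd buy a rabbit polyclonal raised against a peptide or bacterially expressed fragment of the LAMP-2 luminal domain, with mouse western and tissue staining data, ideally including a knockout control and a PNGase F blot. An unglycosylated immunogen gives you the best chance of keeping the signal after digestion, and the luminal domain covers all three isoforms. Rabbit also avoids background from endogenous mouse IgG.

The rat monoclonals GL2A7 and ABL-93 are well established for mouse staining and would be my choice if sections were all that mattered. However, GL2A7 tends to give a blank lane after PNGase F, probably because its epitope depends on an N-glycan. That may not hold in every lab, so compare mock and digested lysate before committing to it. I wouldn't rely on ABL-93 for digests without seeing a PNGase F blot. A LAMP-2A tail antibody is better if your question is chaperone-mediated autophagy, though it misses the other isoforms.

Ask for a trial size and test both applications while you can still get a refund. For westerns with the polyclonal, start at 1:1,000 on 20 µg of lysate, expecting a smear around 100 kDa that drops to about 45 kDa with PNGase F. For sections, fix eyecups in 4% paraformaldehyde for an hour, cryoprotect in sucrose, and stain overnight at 1:100 to 1:200 with 0.1% saponin throughout.

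The RPE should show plenty of puncta, but its lipofuscin can mimic them, so use a far-red secondary and include a no-primary section.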